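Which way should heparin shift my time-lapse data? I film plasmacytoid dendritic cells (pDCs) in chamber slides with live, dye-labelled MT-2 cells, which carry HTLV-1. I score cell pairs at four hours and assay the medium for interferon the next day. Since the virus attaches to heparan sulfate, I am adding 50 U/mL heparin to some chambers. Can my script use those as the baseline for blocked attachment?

Best answer: That script could label your strongest response as background. Expect more pairs and more interferon with heparin.

Your reasoning suits free virions, but these cells hold virus in a surface matrix, where it is probably shielded from competition. Heparin's long, charged chains may instead link that matrix to the pDC, and this applies under a microscope just as in a culture plate.

Use untreated chambers from the same donor as your reference, and the envelope's receptor-binding domain as your inhibition control. Keep the cell ratio fixed and calculate pairs / (pairs + single pDCs + single MT-2 cells). Read interferon at 20–24 hours. Also give pDCs a soluble TLR7 agonist with and without heparin. If that response holds steady while pairs and co-culture interferon rise, your data support increased adhesion.

Any claim about transmission needs its own reporter T cell assay, because transmission may stay flat while sensing climbs. The evidence for enhancement is thin and the bridging is inferred, so run a dose series in your own chambers.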